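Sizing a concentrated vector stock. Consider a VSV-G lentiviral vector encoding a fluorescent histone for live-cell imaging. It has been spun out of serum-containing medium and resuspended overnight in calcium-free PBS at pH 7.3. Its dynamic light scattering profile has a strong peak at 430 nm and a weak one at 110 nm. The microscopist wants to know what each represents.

The strong peak probably represents clustered virions, and the weak one free virions. Expecting only single particles overlooks how these vectors self-aggregate when serum protein is scarce, even without calcium. To test this, add serum up to 10% at several vector dilutions, keeping pH below 7.4. The large peak should shrink as serum per virion rises. Because serum also scatters light, confirm dispersal by checking that a treated aliquot keeps its signal through a 0.2 µm filter. Evidence comes from one laboratory, so test each new formulation.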